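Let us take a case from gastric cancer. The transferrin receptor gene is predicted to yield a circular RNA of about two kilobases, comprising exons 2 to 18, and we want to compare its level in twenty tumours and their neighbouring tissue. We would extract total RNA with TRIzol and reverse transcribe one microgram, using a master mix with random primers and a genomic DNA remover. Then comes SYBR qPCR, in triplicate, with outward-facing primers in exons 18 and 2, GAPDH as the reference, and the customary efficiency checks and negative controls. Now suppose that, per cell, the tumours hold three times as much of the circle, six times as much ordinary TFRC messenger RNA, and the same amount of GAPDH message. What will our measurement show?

Consider the circle from excision onwards. While the tissue waits, its lack of free ends protects it from exonucleases. GAPDH message is also fairly stable, so only long, unequal delays would appreciably shift their ratio. TRIzol then halts turnover, and random primers copy the circle without needing a poly(A) tail. Any repeated copying around it should be similar in both tissues and cancel. On ordinary TFRC message, the primers face apart and give no exponential product.

A linear molecule could nevertheless carry the same junction through rearrangement, trans-splicing or template switching. A rearrangement with precisely this outcome is unlikely to recur across twenty patients, and the other events are usually rare. Even if such molecules supplied a tenth of the normal tissue signal and rose sixfold with the message, the result would move only from 3 to 3.3. Junction sequencing and RNase R resistance would confirm the identity of the predicted circle.

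The measurement should therefore show about threefold more circle in the tumours, a ΔΔCt near −1.6. Because GAPDH per cell is unchanged, normalisation cancels any difference in the number of cells contributing to one microgram. The circle's ratio to linear TFRC halves, but this assay does not measure that ratio.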